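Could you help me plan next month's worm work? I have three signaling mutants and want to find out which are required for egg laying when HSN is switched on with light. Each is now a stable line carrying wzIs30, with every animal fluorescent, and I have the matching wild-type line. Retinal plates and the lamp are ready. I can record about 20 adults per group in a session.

The usual approach is to test each stable line against the matching wild type, but this assumes the transgene affects them all equally. Homozygous wzIs30 sometimes derails HSN development, and any of your mutants might be unusually prone to that. It would then look like a signaling hit. Nobody has measured the size of this effect, so design it out.

**Prepare the mothers.** For each mutant and the wild type, obtain a partner strain without wzIs30. Keep everything else identical, including lite-1(ce314) and lin-15(n765ts).

**Cross before every session.** Mate males homozygous for wzIs30 to their nontransgenic partners, and collect fluorescent late L4 hermaphrodites. These carry a single copy, which allows a good light response and normally spares the neurons. Do not propagate them for later assays, because their offspring will include homozygotes.

**Record.** After 24 hours with or without retinal, score eggs, latency and nonresponders over 60 seconds of blue light.

**Inspect all four genotypes.** Use YFP to check HSN cell bodies, processes and vulval synapses. Attribute a deficit to signaling only where these look normal.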